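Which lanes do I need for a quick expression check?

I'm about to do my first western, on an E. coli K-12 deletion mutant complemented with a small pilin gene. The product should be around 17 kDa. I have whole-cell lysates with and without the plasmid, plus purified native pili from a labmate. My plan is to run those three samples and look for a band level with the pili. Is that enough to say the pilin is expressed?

A western band ends up where it does because of both the protein and the material travelling through the gel with it. Your expressed pilin travels with the contents of whole cells, while your standard is nearly alone. Lysate can consistently retard a small protein, so your rule could fail a perfectly good strain. CfaB, another pilin, can run high in lysate, and purified CfaB moves up to join it once lysate is added.

Add a fourth lane now. Stir purified pili into some plasmid-free lysate, then add sample buffer. Use matching cultures, equal cell equivalents and roughly equal pilin signals. Load this between the pure pili and your test sample. You can call expression if the test band is level with this spiked lane and absent from the plain mutant, even if both sit above the pure pili.

If you're unsure, spike the test lysate too. One heavier band is reassuring, but a persistent doublet suggests different forms.

The evidence comes from one protein in one lab, so check your own shift by comparing pure and spiked lanes over repeat runs.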